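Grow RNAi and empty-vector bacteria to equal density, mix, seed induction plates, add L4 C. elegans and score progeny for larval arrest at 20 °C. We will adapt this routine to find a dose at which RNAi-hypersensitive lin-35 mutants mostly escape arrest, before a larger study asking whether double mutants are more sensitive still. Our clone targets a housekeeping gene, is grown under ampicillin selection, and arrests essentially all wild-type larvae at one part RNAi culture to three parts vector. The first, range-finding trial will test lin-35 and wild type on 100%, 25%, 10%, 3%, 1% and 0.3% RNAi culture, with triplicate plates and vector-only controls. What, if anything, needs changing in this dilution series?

I need a dose at which most lin-35 larvae escape, so the bottom of the series matters most. Wild type arrests fully at 25%, and I expect lin-35 to need considerably less. Is 0.3% low enough? It is about eightyfold below that known effective dose. If wild type escapes at 3–10% and lin-35 is, say, ten times more sensitive, the mutant would escape at 0.3–1%, within the series. The clone could be more potent than that, but finding out is the job of a first trial, and the wild-type curve would help show how much further to go.

Could I step over the useful dose? With roughly threefold spacing, a steep response might jump from arrest to escape between neighbours. That would still bracket the transition, which is enough for range-finding. The 100% and 25% plates will probably look alike, but they cheaply establish the maximum effect and tie this trial to the known result.

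Next I wonder whether the nominal ratios will hold on the plates. The cultures are matched for density, and the empty vector carries the same ampicillin resistance, so selection won't remove the diluting bacteria. Total food stays constant too. Induction could make the two grow somewhat differently, but both worm strains get the same mixtures, and I only need a working dose for this routine. Even at 0.3%, a worm eating many thousands of bacteria will sample the RNAi clone repeatedly.

Finally, lin-35 animals can be slower growing and less fertile without RNAi, which I might mistake for sensitivity. The vector-only controls show that background, and triplicates show the variation between plates.

Nothing here calls for a change. I would run the dilution series as planned.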